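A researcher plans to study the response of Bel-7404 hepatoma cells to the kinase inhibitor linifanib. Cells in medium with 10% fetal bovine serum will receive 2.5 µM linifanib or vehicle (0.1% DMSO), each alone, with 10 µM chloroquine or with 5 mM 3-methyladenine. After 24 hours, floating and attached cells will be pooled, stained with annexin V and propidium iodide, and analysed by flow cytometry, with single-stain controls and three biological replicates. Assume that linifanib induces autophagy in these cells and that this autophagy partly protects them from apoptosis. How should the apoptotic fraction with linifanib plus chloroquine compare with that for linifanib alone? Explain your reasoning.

The signal begins when a stressed cell commits to apoptosis. On your assumption, autophagy spares some linifanib-treated cells from that step. Chloroquine raises lysosomal pH and prevents autophagic cargo from being degraded, so more cells should expose phosphatidylserine and bind annexin V.

Those cells may detach, but pooling the floating and attached cells retains them. They may then become permeable to propidium iodide, so count both early and late annexin-positive populations. Some will fragment and fall outside the cell gate, but erasing the difference would require losing nearly all the extra dying cells, which is unlikely at 24 hours.

Chloroquine could also sensitise cells independently of autophagy. At 10 µM for a day, its own toxicity is usually modest, and the chloroquine-only arm measures it. Extra sensitisation would affect the mechanistic attribution without reversing the prediction. Agreement with 3-methyladenine, which acts earlier and has different side effects, would support autophagy as the explanation.

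Expect a higher apoptotic fraction with linifanib plus chloroquine than with linifanib alone, with the increase exceeding what chloroquine adds to vehicle. Its size depends on how much protection autophagy provides, and 3-methyladenine should probably shift the result in the same direction.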